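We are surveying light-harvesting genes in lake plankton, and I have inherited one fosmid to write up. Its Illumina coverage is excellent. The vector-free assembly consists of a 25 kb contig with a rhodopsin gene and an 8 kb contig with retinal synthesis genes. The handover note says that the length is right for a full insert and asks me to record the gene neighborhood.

The length is right for two different molecules. With our 8 kb vector, one insert makes a 41 kb circle, while two inserts, each followed by its own backbone, make 49 kb. Lambda accepts both. Illumina assembly would fold the duplicate backbones together, and deleting vector would leave exactly these files. The rhodopsin and retinal genes could therefore come from different cells, however well their functions match.

I will streak for a single colony and send its fosmid for long-read sequencing, asking that vector be kept. What matters most is that individual reads pass through each whole backbone and identify the unique DNA at either end. Then I will choose an enzyme with one vector site and none in either contig. A single fragment supports one backbone, whereas fragments near 33 and 16 kb support two.

Gene order within each contig is usable now. For the rest, my entry will say that the clone gave two contigs, representing either an interrupted insert or separately cloned fragments, and that their linkage in the lake DNA remains unknown.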